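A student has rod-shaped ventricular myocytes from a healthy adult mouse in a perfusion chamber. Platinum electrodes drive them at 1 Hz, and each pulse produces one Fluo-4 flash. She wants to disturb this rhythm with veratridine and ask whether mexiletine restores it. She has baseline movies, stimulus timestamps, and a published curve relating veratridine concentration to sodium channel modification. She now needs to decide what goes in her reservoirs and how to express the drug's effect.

Begin with what produces an extra flash. Veratridine keeps some sodium channels open, and the added sodium per beat is proportional to their current multiplied by its duration. That current also prolongs depolarization. With no pipette to dialyze the cell, sodium builds over sixty beats each minute. Sodium/calcium exchange then favors calcium loading until the stores release spontaneously.

The event threshold therefore reflects accumulated load, which a small fraction of channels can supply. Choosing the midpoint of the channel curve can overshoot a hundredfold or more and cause irreversible hypercontracture.

It follows that the dose must be set by the events themselves. Begin around 20 nmol/L, allow several minutes, and count peaks unmatched to timestamps. Decrease the concentration if cells progressively shorten, and increase it gently if no extras appear. This argument does not fix the number, which is a thinly supported empirical starting point.

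With a survivable dose established, record each cell at baseline, in veratridine, with mexiletine added, and after mexiletine removal. Apply each treatment for over two minutes and count its last 50 seconds. The fraction of events remaining is the ratio of mean counts, so suppression = 1 − (mean with both agents)/(mean with veratridine alone).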